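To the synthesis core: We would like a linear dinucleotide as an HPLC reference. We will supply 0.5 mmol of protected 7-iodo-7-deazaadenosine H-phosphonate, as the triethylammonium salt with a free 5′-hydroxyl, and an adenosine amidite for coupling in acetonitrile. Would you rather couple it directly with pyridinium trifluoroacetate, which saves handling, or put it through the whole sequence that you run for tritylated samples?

Reply: The choice turns on whether an operation can be dropped once its stated purpose has been met. That is safe only if it does nothing else, and in a sequence run without purification, each stage also hands on its reagents and leaves the material in a particular form.

Our detritylation is such a stage. Your salt dissolves poorly in acetonitrile as it stands, so direct coupling would spend amidite for little dimer. More pyridinium trifluoroacetate doesn't rescue it, and neither does ethylthiotetrazole. After acid and pyridine, it dissolves better and couples with no added activator. Conversion to the H-phosphonic acid is the suggested reason, but the species is uncertain, and the evidence is too thin for us to quote a difference in yield.

We would therefore run the whole sequence, despite there being no DMT to remove. We will dissolve your sample in 6 mL of dichloromethane, add 90 µL of water and 6 mL of 6% dichloroacetic acid in dichloromethane, and stir for 10 minutes. After adding 0.73 mL of pyridine, we will evaporate and co-evaporate three times with anhydrous acetonitrile, without washing. Once the residue has dissolved in 1.25 mL of acetonitrile, we will add 0.65 mmol of amidite, bringing the volume to 5 mL, and stir for 10 minutes before oxidizing.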